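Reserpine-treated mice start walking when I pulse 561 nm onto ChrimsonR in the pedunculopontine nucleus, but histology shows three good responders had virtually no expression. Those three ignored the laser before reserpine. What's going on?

My best bet is that those three are seeing the light and being aroused or startled into walking. Mice see 561 nm well, whether it leaks from the connector or reaches the retina through the brain. Dopamine-depleted animals can still move to salient cues, as in paradoxical kinesia, and a reaction lost in normal exploration stands out against akinesia. Ignoring the laser beforehand therefore doesn't rule this out.

I'd check the possibilities in this order, using reserpine-treated mice.

1. To test for a visual response, block the light path at the ferrule while leaving the external glow, or deliver the same pulses beside the head. If they walk, cover the connector and headcap with opaque material and add a masking light of similar colour. Also run the shutter with the beam blocked, since clicks can be cues.
2. Heating could be changing local firing, particularly above roughly 10 to 15 mW at high duty cycles. Suspect this if opsin-free mice respond only when light enters the brain, despite masking, with a delay that shortens as average power rises. Try 1 to 5 mW with 5 to 10 ms pulses at 20 Hz.
3. Histology may have underestimated expression, and weak activation might only show after depletion. Immunostain for the fluorescent tag alongside a known positive, looking for labelled axons as well as cell bodies under the tip. You can do this now on any remaining sections.

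The decisive control is a fluorophore-only group given the same reserpine and light, scored blind for latency and the fraction of trials with walking. Match time since injection and body temperature, because reserpine causes hypothermia. If controls still walk, move to 635 nm, which drives ChrimsonR well, heats less and is less visible to mice.

Keep the three in your report, and hold off attributing the rescue to the pedunculopontine nucleus until expressing mice outperform those controls, since they could share the artefact.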